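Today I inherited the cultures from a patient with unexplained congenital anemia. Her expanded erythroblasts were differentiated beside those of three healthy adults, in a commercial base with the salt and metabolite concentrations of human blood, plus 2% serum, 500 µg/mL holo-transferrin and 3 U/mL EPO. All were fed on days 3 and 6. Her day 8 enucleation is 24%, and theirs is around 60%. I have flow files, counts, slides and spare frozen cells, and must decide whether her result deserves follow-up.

I will compare her cells directly with the healthy controls and follow up the gap as a likely property of her cells. I would hesitate if this were a low rate in IMDM with no other base tested, because that medium can hold even healthy erythroblasts to about a quarter enucleated on day 8. These cultures already have a plasma-like base with sufficient supplements, and the controls enucleate well in it. A second medium would use up scarce cells without addressing the question, so the ordinary workup applies.

1. I will check the records for comparable sample handling, expansion time, starting maturity and seeding density.
2. I will apply the same gates to every file, treating CD235a-positive cells without DRAQ5 staining as enucleated. Free nuclei, which are smaller than about 7 µm, will stay out of the cell counts.
3. For each person, I will work out reticulocytes per starting erythroblast by multiplying viable cells by the enucleated fraction and dividing by the number plated. That will show whether poor growth or survival adds to her deficit.
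4. I will read the cytospins with the labels covered, confirming the flow result and looking for immature, binucleate or otherwise abnormal erythroblasts.
5. I will thaw her spare cells alongside control cells and repeat the culture unchanged. Sampling on days 6 and 8, and once more afterward, should help separate delayed maturation from a persistent failure to enucleate.
6. If the gap holds, I will ask for an independent blood sample and discuss genetic follow-up with her hematologist. Replicate wells from one collection cannot rule out a problem with that collection.

My report will state that her day 8 enucleation is well below that of concurrent controls and deserves investigation. It will give the culture conditions and leave the mechanism open.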